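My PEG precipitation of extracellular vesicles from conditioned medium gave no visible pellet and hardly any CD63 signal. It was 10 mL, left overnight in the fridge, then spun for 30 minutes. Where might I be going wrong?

Most likely you have too little material, possibly compounded by the blot. Vesicles from 10 mL often leave no visible pellet, so they're also easy to discard. Try 50 to 100 mL, conditioned for 24 to 48 hours and cleared at 300 g and then 2,000 g.

Check the blot first, as that's quickest. Many CD63 antibodies need nonreducing conditions, so omit DTT and mercaptoethanol, and expect a smear at roughly 30 to 60 kDa. Run cell lysate alongside. If that's blank too, fix detection before changing the preparation. Leftover PEG also distorts lanes, so drain the tube well.

Then check the precipitation. You want a final concentration of 8 to 10% PEG 6000 or 8000, typically with 0.5 M NaCl, thoroughly mixed. Overnight in the fridge is fine, but make sure the spin was in g rather than rpm. I'd use at least 3,000 g for an hour at 4 °C, or 10,000 g if the tubes allow. Mark the outer wall and wash that spot with 50 µL of lysis buffer even if it looks empty. If you kept the supernatant, spin it again.

If lysate works but the larger preparation doesn't, probe for CD9 or CD81, since some lines release little CD63, and compare with medium concentrated on a 100 kDa filter. A signal there means the PEG step is losing your vesicles.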